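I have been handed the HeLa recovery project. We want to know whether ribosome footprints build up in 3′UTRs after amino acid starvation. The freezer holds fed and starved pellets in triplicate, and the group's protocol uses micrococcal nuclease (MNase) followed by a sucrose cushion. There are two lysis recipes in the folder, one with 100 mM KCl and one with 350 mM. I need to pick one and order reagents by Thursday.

I need these fragments to survive, so what destroys them? Mainly the nuclease, which removes them more readily than coding footprints. They withstand salt. The 100 mM recipe looks gentler, but it should leave me a smaller 3′UTR share, possibly because MNase works faster there. Choosing the buffer is therefore part of choosing how hard I digest.

I'll start with 350 mM KCl, 5 mM magnesium and 5 mM calcium, using about 100 units for 40–60 minutes at room temperature. That gives up reading frames, which I can accept.

Reports differ between labs, so I'll first split spare lysate and titrate MNase at both salts, checking gradients, footprint lengths and the 18S rRNA share. If the gap closes at matched digestion, enzyme activity is the likely explanation.

Fed and starved samples must then be digested equally, or I could mistake underdigestion for a starvation response. My readout will be 3′UTR reads over all mRNA reads. I won't call those reads translation just because they survived high salt.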